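Is a cell without the expected marker necessarily the wrong cell? Neuroscientists can genetically tag neurons that have recently lost their marker after a treatment, possibly because the tagging enzyme hangs around. Discard those as stray labelling, and you underestimate what the treatment did. Any purity rule can end up selecting against change.

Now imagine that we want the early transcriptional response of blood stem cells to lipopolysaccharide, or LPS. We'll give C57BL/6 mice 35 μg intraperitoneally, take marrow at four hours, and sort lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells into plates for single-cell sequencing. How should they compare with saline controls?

Notice that we're choosing cells by a trait that their response could alter, so we risk keeping those that changed least. Our version of the lost neuronal marker is CD201, whose transcript and surface protein both fall markedly by four hours. The sorter will send responding cells to waste. Expect a poor yield that resembles depletion, and probably an understated response. And while you can rescore a brain section, you can't sequence cells you never collected.

So use Sca-1 in place of CD201. Count and sort live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both groups, since the little evidence we have shows stable numbers under these conditions. Record each cell's CD201 intensity as you sort, set its boundary with a fluorescence-minus-one control, and report it as a separate result.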